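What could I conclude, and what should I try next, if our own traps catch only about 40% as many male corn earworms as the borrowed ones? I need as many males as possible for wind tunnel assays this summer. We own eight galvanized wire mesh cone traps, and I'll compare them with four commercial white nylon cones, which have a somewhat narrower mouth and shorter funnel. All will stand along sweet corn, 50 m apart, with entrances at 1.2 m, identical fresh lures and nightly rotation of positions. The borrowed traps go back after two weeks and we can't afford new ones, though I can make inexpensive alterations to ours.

A male flying upwind meets the same pheromone at the same height whichever trap lies ahead. Nightly rotation spreads out the good positions, and 50 m spacing should limit interference. A gap that persisted across nights would therefore point to the traps themselves.

Where might he be lost? In the last meter he begins to use his eyes, and white nylon looks much brighter at night than gray wire. That could change whether he closes on the lure, although the direction of the effect is hard to predict.

He then hovers, finds no female and flies upward. A wider mouth should intercept him more readily, but also gives him more room to leave. A longer funnel means more time bumping against mesh, with more chances to drop out before reaching the collector. Once there he has hours to find a gap, though damage would more likely produce one or two poor traps than eight.

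The morning count merges all these events. You could conclude that your design delivers fewer males under these conditions, but could not blame color, material or shape, since they differ together. Painting all eight might spend your effort on the wrong feature, and discarding them would sacrifice the catching power of about three borrowed traps.

Can cheap alterations separate approach from retention? White fabric mesh over the outside changes mainly appearance, while a collar and shorter inner funnel of gray window screen, leading into the collector, change mainly the route. Both are removable, and neither puts paint odor beside the lure.

If the gap appears in the first four or five nights, give two of your traps the white covering, two the new geometry and two both, leaving two unchanged. Keep rotating them with the borrowed four for the remaining nights, and count live, flight-capable males. With so few traps, only a large improvement will be clear, but that is the kind you need. Convert all eight to whichever version consistently wins, or, if none does, run them unaltered on more nights.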